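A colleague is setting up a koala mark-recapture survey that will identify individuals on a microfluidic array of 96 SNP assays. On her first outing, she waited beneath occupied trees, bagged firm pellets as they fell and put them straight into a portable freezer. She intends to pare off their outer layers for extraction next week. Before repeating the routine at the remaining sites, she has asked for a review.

The collection routine should change before the next outing. Freezing seems to protect the coating of host cells, but shaving frozen pellets can leave well over half the loci uncalled, however fresh they were. An array also needs enough amplifiable host DNA, and patchy profiles make recaptures hard to recognise.

She should carry wide tubes prefilled with her kit's starting lysis buffer, which is 800 µL of CD1 for PowerFecal Pro. Each new pellet should be shaken so that its whole surface is rinsed without crumbling, then taken out. The shaking is essential. She should freeze the liquid straight away at −20°C, keep it frozen in transit and extract directly from it within a month. This probably gathers host cells while leaving most plant matter and inhibitors behind.

Support for washing is narrow, so she should confirm it on her array with paired pellets from the same animals, comparing the fraction of loci uncalled and agreement between replicates. The pellets already frozen are worth trying, but she should budget for revisiting that site.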